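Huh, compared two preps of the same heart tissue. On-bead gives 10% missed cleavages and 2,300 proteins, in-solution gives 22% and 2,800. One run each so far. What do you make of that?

I wouldn't pick a winner on one run each. Ten percent missed cleavages is good, and 22% is a bit high but common in solution. Both counts are plausible for single-shot heart, where myosin, actin, titin and mitochondrial proteins dominate the signal. The two measures needn't track each other, since the search still identifies incompletely cleaved peptides. Missed cleavages also describe only recovered peptides, so a digest can look clean while leaving protein on the beads.

If the 500-protein gap is real, my first guess is that less peptide reached the column from the beads, because equal starting protein doesn't guarantee equal recovery. Next would be a difference in extraction, if the lysis buffers differed, and then ordinary run variation.

Your existing files should help. Search them with identical settings and match between runs off, then compare total ion current, peptide counts, sequence coverage and proteins with at least two peptides. A weaker on-bead trace with mostly faint proteins missing suggests lower loading. Similar signal with whole protein classes missing suggests extraction or capture bias. If the gap is mostly single-peptide hits, it matters less than it looks.

Next, I'd split one homogenate into three preps per method, about 20 to 50 µg each, assay the final peptides, and inject equal amounts (say 500 ng on nanoflow) in alternating order. If bead recovery is low, use about 10:1 beads to protein by weight, bind in 70% acetonitrile, avoid overdrying, and pool an aqueous bead rinse with the digest. If you used butanol/acetonitrile on silica beads and digested overnight at room temperature, also try heat-stable rapid trypsin in its own buffer (1:25, 60 °C, one hour, shaking). It can identify more proteins, possibly because heat opens the aggregates, but the gain is uncertain for heart, so compare side by side. For the in-solution prep, give it 2 to 3 hours of Lys-C at 1:100 before overnight trypsin at 1:50, at pH 8 with any urea diluted below 2 M.

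Choose on the number of proteins quantified with a CV under 20%. If that comes out close, I'd take the beads, because they let you use SDS, which helps with tough heart tissue. If in-solution stays ahead, use it, as a consistent 22% is fine for most discovery work.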